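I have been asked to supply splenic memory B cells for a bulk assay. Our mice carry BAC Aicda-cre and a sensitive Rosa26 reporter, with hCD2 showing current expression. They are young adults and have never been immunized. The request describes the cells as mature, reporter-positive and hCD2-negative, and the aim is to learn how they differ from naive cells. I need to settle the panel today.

What does the label actually tell me? It says that Cre once acted, and developing B cells can express enough Aicda for that without staining for hCD2. They then mature into labeled naive cells, which no CD93 gate will remove. In mice this young, they could be most of what I collect.

My first job is therefore a pilot. For each mouse I will record b, the labeled fraction of transitional T2 cells, and f, the labeled fraction of mature non-germinal-center cells. If labeling is stable and survival equal, b/f roughly gives the share due to development. Near one, the label hardly selects for memory at all. A Cre-negative littermate cannot show me this. Other laboratories have had mixed results, and weaker reporters or tamoxifen-pulsed Cre may give much less background, so I need my own value for each driver, reporter and age.

For the sort, I will take live singlets, then dump⁻CD19⁺B220⁺CD138⁻ cells, putting CD3 in the dump because some T cells are labeled. Next come CD93⁻CD43⁻, CD38⁺GL7⁻ and reporter⁺hCD2⁻. That is only my parent gate.

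The decisive step is to demand separate evidence of memory. I will collect IgM⁻IgD⁻ cells, preferably confirmed with IgG or IgA staining. If unswitched memory is wanted, I will exclude marginal zone cells and collect IgM⁺ cells bearing CD73, CD80 or PD-L2 in another tube, reporting that marker-negative memory is lost. Should the yield be poor, I will pool spleens and keep the gate tight. We could also immunize, wait at least four weeks and add an antigen probe.

Finally, I will compare JH4 intron mutations with those in unlabeled naive cells and germinal center cells. I want the fraction of sequences mutated, since a few can lift the average. Even that will show only enrichment, so I will not quote it as purity.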